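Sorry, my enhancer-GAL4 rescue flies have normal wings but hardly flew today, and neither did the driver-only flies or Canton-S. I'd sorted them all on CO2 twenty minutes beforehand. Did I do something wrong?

Almost certainly it was just the CO2. Twenty minutes is enough for flies to walk again, but flight can stay poor for hours, and Canton-S failing too points to handling. Today's result says nothing about your rescue.

1. Sort at least 24 hours ahead, ideally 48, keeping time on the pad under five minutes. Today's flies can be retested after that rest.
2. Let them recover on fresh food at 25°C, about 10 to 15 per vial, and test at roughly three to seven days old.
3. Tap or aspirate them into the assay without anaesthetic, running Canton-S first.

If rested Canton-S still won't fly, check that the room is around 23 to 25°C and their wings aren't sticky from wet food, then try a fresh batch in the morning.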